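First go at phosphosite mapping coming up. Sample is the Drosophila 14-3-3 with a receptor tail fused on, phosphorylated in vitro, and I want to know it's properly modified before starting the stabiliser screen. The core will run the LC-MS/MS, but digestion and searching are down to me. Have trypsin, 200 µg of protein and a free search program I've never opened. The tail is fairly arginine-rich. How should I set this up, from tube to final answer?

I'd ask the core for an intact mass first, then use a digest to locate the phosphate. Intact mass shows how much protein carries zero, one or more phosphates (79.966 Da each), which peptide intensities can't reliably tell you. Include an unphosphorylated control if possible.

Before using any sample, run your sequence through ExPASy PeptideCutter. You want the site in a peptide of about 7 to 25 residues, and trypsin may cut an arginine-rich tail too small. If so, get Lys-C, Glu-C or chymotrypsin, whichever brackets the site best. Aim to cover any serines or threonines in the linker too, since the kinase may also modify them.

- Denature 20 µg in 20 µl of fresh 8 M urea in 50 mM ammonium bicarbonate. Add 5 mM DTT for 30 minutes, then 15 mM iodoacetamide for 30 minutes in the dark, both at room temperature.
- Dilute to below 1 M urea with bicarbonate and split the sample. Digest half overnight with 1:50 trypsin by weight at 37 °C, and half with 1:200 for 30 to 60 minutes to preserve longer peptides.
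- Acidify with TFA to below pH 3. Ask the core about C18 desalting, since short phosphopeptides can wash through. You shouldn't need enrichment.
- Request high-resolution HCD, plus EThcD if available, which suits highly charged peptides.
- Search your exact fusion sequence, the kinase, the host proteome and common contaminants. Allow four missed cleavages, with fixed carbamidomethyl Cys and variable phospho Ser/Thr/Tyr and oxidised Met. Use 10 ppm precursor and 20 ppm fragment tolerances for Orbitrap data, with a 1% false discovery rate.

Practise on an old file from the core, and turn on site localisation. Look for a probability above 0.75, ideally 0.95, with fragment ions distinguishing neighbouring candidate sites. No coverage of the tail means you need another protease, not that it's unmodified.

I'd start screening once roughly 90% is singly phosphorylated and the intended site is confirmed. If it's ambiguous, compare intact masses after treating an alanine mutant with the kinase. If the linker carries phosphate, change that residue to glycine or alanine and recheck before screening. With PKA, a linker serine just before the motif's arginines may be phosphorylated and bind the groove backwards in place of your site. How often that happens is unclear, and mapping won't tell you which site is bound.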